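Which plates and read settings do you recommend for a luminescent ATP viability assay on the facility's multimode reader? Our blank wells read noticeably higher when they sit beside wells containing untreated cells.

Use solid white, opaque-bottom, tissue-culture-treated 96-well plates. Your high blanks are almost certainly crosstalk from bright neighbors, which is worse with clear bottoms. If you already use solid white, try light gray or black plates. Black costs roughly tenfold in signal, but ATP assays usually have plenty to spare.

Read from the top in luminescence mode with no emission filter, integrating for 0.25 to 1 second per well. Select the exact plate definition, optimize the read height so the optics sit close to the plate, and ask the facility whether there is a matching aperture. If gain is adjustable, keep untreated wells below saturation and use the same value throughout.

For a CellTiter-Glo type assay, equilibrate plates at room temperature for 30 minutes, add an equal volume of reagent, shake for 2 minutes and wait 10 minutes in the dark. Read without the lid.

Keep medium-plus-reagent blanks at least two wells from bright samples, and separate untreated controls from your highest drug doses, where stray light would inflate apparent survival.

To check the setup, read one bright well surrounded by blanks. After subtracting distant blanks, its neighbors should ideally show under about 0.1% of its signal. If they remain high, apply the reader's crosstalk correction or leave empty columns between groups.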